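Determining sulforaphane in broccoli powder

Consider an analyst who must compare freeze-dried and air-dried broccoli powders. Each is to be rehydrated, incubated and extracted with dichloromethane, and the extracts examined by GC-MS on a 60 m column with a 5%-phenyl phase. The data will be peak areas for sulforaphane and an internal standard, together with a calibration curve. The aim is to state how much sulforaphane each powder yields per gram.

The decisive setting is the column temperature while sulforaphane passes through. Heat from the oven degrades the compound to 3-butenyl isothiocyanate, visibly with elution at 170 °C and extensively near 230 °C. Product formed along the column emerges as a broad hump immediately before a diminished sulforaphane peak. A continuous ramp therefore sacrifices signal even when the inlet and transfer line are kept cool.

Program the oven from 70 °C at 10 °C/min to 150 °C and maintain that temperature for 60 minutes. Prolong this period if elution is incomplete, and only then bake out. Use an inlet at 225 °C with a 20:1 split, since omitting the split raises inlet breakdown from under 1% to about a fifth. A transfer line at 250–290 °C is satisfactory.

This behavior is documented for standards on one instrument and may not occur on all. Losses with other columns or real extracts are not established, and active sites or contamination may contribute. The hold is effective in either case, so apply it to the calibrants and both powders.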